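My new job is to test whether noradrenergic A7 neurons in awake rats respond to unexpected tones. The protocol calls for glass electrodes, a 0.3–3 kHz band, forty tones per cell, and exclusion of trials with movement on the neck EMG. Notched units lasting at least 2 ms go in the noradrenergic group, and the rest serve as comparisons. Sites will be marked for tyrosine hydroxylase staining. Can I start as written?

Startle artefacts come to mind first, but dropping movement trials takes care of them.

What bothers me is that membership hangs on a fixed description taken from the best-known examples. Any true case built a little differently will fail every time, so more data won't help. I remember that wheat sections can be fit for RNA imaging without reaching the transparency expected of animal tissue, probably because their walls survive clearing.

Our description comes from the locus coeruleus. In A7, putative noradrenergic spikes are often smooth, and aren't reliably longer than ordinary ones. Many target cells would land in my comparison group. If they respond to tones, I might conclude that the response is shared by other cell types when it isn't.

I'll change the grouping before starting. A slow ordinary spike is stretched throughout, whereas the type I want has a normal first phase and a delayed trough, which a ratio exposes. On each average, peak upward, I'll measure onset to the post-peak zero crossing (D2) and onset to trough (D3). D3/D2 above about 1.7 makes a candidate. The evidence for that number is thin, so I'll look for my own gap while blind to tone responses. Candidates marked among stained neurons will form the putative noradrenergic group.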